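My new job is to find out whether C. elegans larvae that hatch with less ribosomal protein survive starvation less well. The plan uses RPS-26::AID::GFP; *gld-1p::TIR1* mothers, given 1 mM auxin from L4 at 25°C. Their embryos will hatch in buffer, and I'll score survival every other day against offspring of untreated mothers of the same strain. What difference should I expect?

The obvious worry is that the tag itself weakens larvae, but both groups carry it, so that doesn't bias the comparison.

What bothers me more is that I'd intervene in one generation and assume the change arrives in the next. A tool described as working in a tissue needn't alter whatever that tissue eventually produces. When it doesn't, the experiment compares two equivalent groups, however generous the treatment.

My tool is the *gld-1p* driver, and it leaves hatchling RPS-26 at control levels even with 1 mM auxin. Late oogenesis might replace the lost protein, or the driver's strength or timing might be wrong; the reason is unsettled. I'd probably get overlapping survival curves and be tempted to say that the starting ribosome supply doesn't matter. Any difference I did see couldn't be credited to lower hatchling RPS-26.

The driver has to be right before concentration is worth discussing. I'll use homozygous *sun-1p::TIR1*, active in both germline and early embryo, and give mothers 250 µM auxin for 24 hours from L4 at 25°C. A sample of each batch will be imaged at hatching, where fluorescence per body area should be down about 12%. In fed larvae, that is enough to slow growth until levels recover during L1. Its effect on starvation survival is open, so I'll start that assay only with batches showing a 10-15% drop.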